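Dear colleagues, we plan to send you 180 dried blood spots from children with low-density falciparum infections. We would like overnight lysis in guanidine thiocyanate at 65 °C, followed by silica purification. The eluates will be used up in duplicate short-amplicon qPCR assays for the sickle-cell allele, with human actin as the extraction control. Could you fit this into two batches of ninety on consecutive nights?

Thank you for the details. Yours is a long, harsh treatment, and pushing a preparation further can reverse its benefit. Spinning blood, for example, lowers contamination of a plasma lipid measurement by removing platelets, yet longer, harder spins raise the reading slightly again, possibly through release from red cells.

In your extraction, the casualty would be scarce Plasmodium DNA, which can become undetectable overnight. That may well happen, but it could only change an answer that depended on parasite DNA.

Your genotyping assay and its control both read short stretches of human DNA, whose recovery holds up or improves overnight. We will therefore book two batches of ninety, lyse as requested, and use actin to judge the extractions.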